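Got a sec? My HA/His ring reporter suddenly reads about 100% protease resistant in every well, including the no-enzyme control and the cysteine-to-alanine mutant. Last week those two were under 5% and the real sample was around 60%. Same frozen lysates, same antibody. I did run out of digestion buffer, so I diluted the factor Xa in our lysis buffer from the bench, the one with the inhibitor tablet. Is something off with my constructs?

Your constructs are almost certainly fine. The inhibitor tablet is the likely culprit, because factor Xa is a serine protease and standard cocktails inhibit it. Nothing gets cut, so everything looks resistant.

Dilute fresh enzyme from the stock into 20 mM Tris at pH 8, 100 mM NaCl and 2 mM calcium chloride. Discard the old dilution, since some inhibitors act irreversibly. If you digest after capture, wash the wells thoroughly first to remove inhibitors carried in with the lysate.

Run the cysteine-to-alanine mutant with enzyme in each buffer, alongside an undigested well. Fresh buffer should bring it back below 5%, and you can then rerun the frozen lysates. If it stays high, try a new factor Xa aliquot.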